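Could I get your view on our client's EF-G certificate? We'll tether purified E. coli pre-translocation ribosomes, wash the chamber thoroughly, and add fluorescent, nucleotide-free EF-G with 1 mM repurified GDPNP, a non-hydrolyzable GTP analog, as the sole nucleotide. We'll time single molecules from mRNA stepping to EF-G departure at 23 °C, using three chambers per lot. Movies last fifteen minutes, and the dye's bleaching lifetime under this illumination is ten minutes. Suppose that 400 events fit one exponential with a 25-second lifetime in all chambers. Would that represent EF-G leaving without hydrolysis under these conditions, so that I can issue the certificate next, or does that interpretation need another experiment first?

The interpretation depends first on what nucleotide EF-G carries when it reaches the ribosome. GTP left over from assembling the pre-translocation complexes is removed by purification and the chamber wash. The factor brings none of its own, and repurification addresses GTP in the analog stock. Any surviving trace must compete with 1 mM GDPNP, and the molecules that captured it would be expected to leave much faster, rather than generate a uniform 25-second population.

Once bound, EF-G could in principle cleave the analog. However, the imido linkage strongly resists this reaction, and nothing stated suggests cleavage approaching 0.04 per second. GDPNP might instead dissociate just before the factor does, but that is still departure without hydrolysis. Starting the clock at mRNA stepping also excludes unproductive visits and molecules stuck to the surface.

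The clock stops when fluorescence disappears, which can mean either departure or bleaching. The observed rate is 1/25, or 0.040 per second, and bleaching contributes 1/600, or about 0.0017 per second. Subtraction gives a departure lifetime of about 26 seconds, so only about 4% of the endings are bleaching. That shift is comparable to the 5% statistical uncertainty from 400 events.

The remaining question is which events go uncounted. A fifteen-minute movie spans 36 lifetimes, so truncation affects only the few that begin near its end. Very brief dwells could fall between frames, but losing them does not alter the decay constant of an exponential. Agreement among three chambers argues against an isolated poor wash or faulty surface.

Issue the certificate without another experiment. With high confidence, this result would represent EF-G leaving translocated ribosomes without hydrolysis, with an observed lifetime of 25 seconds (about 26 after bleaching correction) in 1 mM GDPNP at 23 °C.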